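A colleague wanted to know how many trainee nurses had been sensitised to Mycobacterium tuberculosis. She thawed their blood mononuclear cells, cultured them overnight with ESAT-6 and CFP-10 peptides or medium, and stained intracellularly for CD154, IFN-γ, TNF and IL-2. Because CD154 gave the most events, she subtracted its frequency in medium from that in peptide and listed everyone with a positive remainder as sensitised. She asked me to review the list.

Redo the list using CD4 cells that make IFN-γ, TNF or IL-2. Overnight CD154 background is high, and subtraction leaves noise and non-specific activation, so CD154 alone can greatly overcount sensitisation. Compare each nurse's peptide and medium counts with the Bayesian mixture model MIMOSA, requiring both a false discovery rate of at most 0.01 and a frequency at least three times background. Evidence on CD154 is limited and laboratories disagree, so check which readout separates local donors with positive and negative interferon-gamma release assays.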